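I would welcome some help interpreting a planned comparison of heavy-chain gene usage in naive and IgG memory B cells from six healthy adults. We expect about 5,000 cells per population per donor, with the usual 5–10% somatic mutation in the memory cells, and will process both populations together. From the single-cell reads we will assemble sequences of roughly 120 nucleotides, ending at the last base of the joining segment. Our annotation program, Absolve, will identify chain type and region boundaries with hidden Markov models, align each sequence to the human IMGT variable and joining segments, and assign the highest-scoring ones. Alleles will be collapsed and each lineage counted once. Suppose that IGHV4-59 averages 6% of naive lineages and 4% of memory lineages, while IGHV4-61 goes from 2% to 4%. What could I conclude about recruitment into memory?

Suppose the apparent shift proved false despite good read quality, confident region boundaries and agreement across all six donors. None of those checks would show whether the assembled sequence contains the bases that distinguish the two genes, so the place to look is the 120-nucleotide window.

Counting back from the end of the joining segment, framework 4 takes about 33 nucleotides and a typical CDR3 about 45. That leaves roughly 40 nucleotides of framework 3, and fewer when CDR3 is long. IGHV4-59 and IGHV4-61 are distinguished mainly around CDR1, where IGHV4-61 is two codons longer, far upstream of this window. Across the stretch retained, their common alleles are identical or nearly so, as are those of several other IGHV4 genes. The highest-scoring assignment will therefore depend largely on tie-breaking, allele quirks and junctional bases.

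Somatic mutation then makes the error differ between populations. At 5–10%, a memory sequence carries roughly two to four substitutions in those 40 bases, against zero or about one that separates the candidates. With full-length sequences, such mutations would rarely overturn a call. Here they can tip it towards another reference allele, and recurring hotspots can do so consistently across donors. Processing the populations together, collapsing alleles and counting lineages once cannot restore the missing information. The supposed shift requires only a third of IGHV4-59 calls to move, which is plausible with so little to anchor them. The unchanged combined share of 8% fits such relabelling, although it does not prove it.

These figures would support no conclusion about preferential recruitment of IGHV4-61 over IGHV4-59, and an assignment artefact is the likeliest reading. Report usage at the IGHV4 family level, or in groups of indistinguishable genes. To compare these two, assemble the full variable region, including CDR1, resequencing the retained cDNA if necessary.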